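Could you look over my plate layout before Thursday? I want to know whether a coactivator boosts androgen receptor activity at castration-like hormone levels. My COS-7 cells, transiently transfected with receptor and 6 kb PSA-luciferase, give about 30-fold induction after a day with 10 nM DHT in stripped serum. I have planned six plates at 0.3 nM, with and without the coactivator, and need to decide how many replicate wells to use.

The usual calculation takes a subnanomolar EC50 from DHT's tight binding and predicts that much of your signal will survive at 0.3 nM. Its flaw is that it ignores the promoter. PSA can be strongly induced at 10 nM yet almost silent at 1 nM, so your six plates might measure only baseline.

Labs disagree on how pronounced this is, so run a pilot before choosing replicates. Test vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM on both PSA and a reporter with two hormone response elements plus a TATA box. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c as dose, letting n vary.

If PSA stays flat at low doses while its 10 nM wells and the tandem reporter respond, the promoter is the likely reason. Move your low-hormone experiment to the tandem reporter, and set replicates from its measured signal and scatter at 0.3 nM. Then confirm any coactivator effect on PSA at doses where it responds.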